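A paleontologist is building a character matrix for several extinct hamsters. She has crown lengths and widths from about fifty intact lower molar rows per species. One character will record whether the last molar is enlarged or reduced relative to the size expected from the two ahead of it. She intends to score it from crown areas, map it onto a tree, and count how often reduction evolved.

The count depends on whether each score would survive a change of size measure, so consider how a score arises.

The inhibitory cascade predicts M3 = 2M2 − M1, giving each jaw a deviation D = M3/M1 − 2(M2/M1) + 1.

Crowns grow both along and across the jaw. Let a and b be the lengths of the second and third molars relative to the first, and let u and v be their relative widths. Their relative areas are then au and bv, so:

D(length) = b − 2a + 1

D(area) = bv − 2au + 1

D(area) − D(length) = b(v − 1) − 2a(u − 1)

A slender last molar (v < 1) and a broad middle one (u > 1) both pull the area deviation downward, potentially across zero. One jaw can therefore be "enlarged" in length and "reduced" in area. Neither score has an established claim to priority. How often species show this is unknown, so each needs checking.

The procedure follows from this.

1. Replicate the measurements, and compare localities before combining them.
2. Compute both deviations on the same jaws, with a 95% bootstrap interval for each species mean.
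3. Check each measure's fit by reduced major axis regression of M3/M1 on M2/M1, against slope 2 and intercept −1.
4. Allowing for measurement error, test the implied relations for each measure: Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2), Cov(M1,M3) = 2Cov(M1,M2) − Var(M1), and Cov(M2,M3) = 2Var(M2) − Cov(M1,M2).
5. Score length and area separately. Call a species simply reduced or enlarged only if both intervals lie on the same side of zero.
6. Map each scoring onto the tree and report both counts.

Where the histories differ, she should inspect u and v, since an apparent origin of reduction may reflect a change in shape.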